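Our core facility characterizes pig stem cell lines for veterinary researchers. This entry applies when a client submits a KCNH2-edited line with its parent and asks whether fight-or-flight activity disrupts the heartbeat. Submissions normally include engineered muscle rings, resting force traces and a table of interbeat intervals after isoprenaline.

1. Fuse genotype-matched sympathetic organoids to the rings for six weeks, because KCNH2 variants can make the neurons themselves hyperactive. Isoprenaline bypasses them and may misleadingly regularize beating.
2. Record baseline, then add 100 nM atropine to block cholinergic slowing.
3. Activate the neurons with 30 µM nicotine.
4. Compare interval variability during the first 30 seconds with baseline and parental tissues, since responses can be brief.
5. Keep neuronal causes open if propranolol fails, because this irregularity can resist it.
6. Confirm that parental tissues accelerate, since these conditions come from limited human tissue work.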